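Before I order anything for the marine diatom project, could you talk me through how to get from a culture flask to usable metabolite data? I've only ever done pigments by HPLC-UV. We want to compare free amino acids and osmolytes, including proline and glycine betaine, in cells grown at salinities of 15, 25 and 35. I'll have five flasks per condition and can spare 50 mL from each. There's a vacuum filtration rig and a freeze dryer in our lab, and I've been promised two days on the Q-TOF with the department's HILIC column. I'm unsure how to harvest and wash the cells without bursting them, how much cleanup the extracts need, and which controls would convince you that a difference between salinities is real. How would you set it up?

I'd filter gently, rinse at matching salinity, extract in cold methanol and dilute without further cleanup. Order 25 mm GF/F filters, LC-MS solvents, ammonium formate, unlabelled standards, a labelled amino acid mix and deuterated betaine.

1. Acclimate cultures for about ten generations with identical nutrients. Harvest in mid-exponential phase at the same time of day, saving 2 mL for cell counts and sizes.
2. Filter 20 mL twice per flask, keeping one filter as backup. Stay below about 15 kPa of vacuum and don't suck the cells dry.
3. Rinse for a few seconds with 2 mL of ammonium formate, roughly 0.25, 0.4 and 0.55 M for your three salinities. Pure water would release the osmolytes. Freeze immediately in liquid nitrogen and store at −80 °C.
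4. Add labelled standards and 1.5 mL of cold 80% methanol, bead beat and centrifuge. Dilute fivefold into 80% acetonitrile and spin again. Freeze-dry only if you need to concentrate, removing the methanol first.
5. Inject 2 µL, running from 90% to 50% acetonitrile over 15 minutes with 10 mM ammonium formate and 0.1% formic acid. Re-equilibrate for ten minutes. Acquire positive full scans over m/z 50 to 500.
6. Use day one to check dilutions, retention times and calibration, starting at 0.05 to 20 µM. Betaine may need its own greater dilution, and must separate from valine because both give m/z 118.086. On day two, run randomised samples with a pooled QC every five injections.

I'd believe a difference that exceeds flask-to-flask variation and holds per unit cell volume, since salinity can change cell size. You also need filtered medium blanks at each salinity, QC variation below 20% and comparable spike recoveries, because leftover salt can mimic a treatment effect. Analyse flasks as the replicates, correcting for multiple testing.

Practise on a spare culture first, comparing rinsed and unrinsed filters. If rinsing loses betaine, use matching artificial seawater and dilute more.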